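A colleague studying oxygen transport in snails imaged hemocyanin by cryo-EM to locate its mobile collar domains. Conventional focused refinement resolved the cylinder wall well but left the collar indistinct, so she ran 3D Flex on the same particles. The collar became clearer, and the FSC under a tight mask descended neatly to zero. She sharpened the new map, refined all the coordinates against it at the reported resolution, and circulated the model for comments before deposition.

The collar's improvement may be real, but the choice of refinement map is not yet supported. Because 3D Flex applies one deformation model to both half-sets, noise can become correlated. Her mask discards the solvent, where this may be most visible.

She should compute masked and unmasked FSCs from the unfiltered halves of both jobs, and compare wall and collar density separately. The deciding feature is an elevated stretch in the unmasked high-frequency tail, anywhere up to Nyquist. Without one, she can keep the improved map, respecting local resolution, although bias remains possible. One present in both jobs points to a shared problem, such as duplicate picks.

One confined to 3D Flex means redoing the refinement. She should retain that map solely for collar domains resolved distinctly more coarsely than the feature's onset, low-pass it to their resolution, and fit known domains with distance restraints and no side-chain claims. The whole model should then be refined against the conventional map under reference restraints and checked by model-map FSC. Her deposition should include both curves and identify each region's map.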